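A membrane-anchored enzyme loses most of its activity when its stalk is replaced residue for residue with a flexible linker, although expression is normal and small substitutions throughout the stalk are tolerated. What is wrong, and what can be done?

Most likely the stalk is a spacer that holds the catalytic domain at the right height. Matching residue count doesn't match length: a flexible linker coils up, yet can stretch over twice as far as a helix, so it may be too long or too short. Tolerance of small substitutions fits this, since they preserve the overall shape.

The possibilities, in order, are these:

1. The spacing is wrong. If the stalk is predicted to be helical, try a flexible linker with 50 to 60% as many residues, though the best length is uncertain. Alternatively, substitute a rigid helical linker, a proline-rich segment or an unrelated stalk, matching physical length. Allow about 0.15 nm per residue for an alpha helix and 0.25 to 0.3 nm for mucin-like or polyproline segments.
2. The stalk orients or dimerizes the enzyme through many weak contacts. Compare oligomeric states by crosslinking, and try a coiled coil in several registers if they differ.
3. The protein is made but mislocalized or shed. Check its location by staining, especially for endoplasmic reticulum retention, and blot the medium, then restore the native membrane-proximal residues or change the linker if needed.

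The quickest test is to compare both versions on a small soluble substrate, ideally also after detergent solubilization. Normal activity there, with poor activity on the natural substrate, points to positioning. Poor activity throughout suggests folding or assembly, which another length may fix.

I'd build two or three rigid lengths alongside minimal, roughly half-length and longer flexible linkers. Judge by the best performer, since one full rescue shows that activity doesn't require the native sequence. If none works, restore the native stalk by halves to find what is needed.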